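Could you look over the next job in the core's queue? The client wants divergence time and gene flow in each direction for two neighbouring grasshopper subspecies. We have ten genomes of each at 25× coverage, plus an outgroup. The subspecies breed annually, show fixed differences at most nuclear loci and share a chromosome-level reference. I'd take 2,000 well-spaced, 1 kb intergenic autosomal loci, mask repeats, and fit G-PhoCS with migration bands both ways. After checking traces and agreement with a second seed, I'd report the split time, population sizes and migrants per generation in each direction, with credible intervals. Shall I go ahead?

The design suits the question. Fixed differences at most loci suggest that gene flow has been low, but G-PhoCS can use the minority of loci with unusually recent shared ancestry to estimate it. One or both directions may come back near zero, which is still an answer. Short, well-spaced intergenic loci limit the trouble from recombination, linkage and selection, and 25× is ample for calling heterozygotes.

Because that minority carries so much weight, it matters what else could produce it. Grasshopper genomes are large and heavily duplicated, and reads from copies missing from the reference will land on their nearest match. Repeat masking removes most of these, but can miss low-copy duplicates. A collapsed duplicate present in both subspecies looks like shared polymorphism, which the model could absorb as migration or larger populations. Both seeds would agree on that mistake. I expect few such loci, though a few could matter when true migration is rare.

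Ordinary ancestral polymorphism worries me less, since the model accounts for it explicitly. Secondary contact is possible for neighbouring subspecies, so the rates describe a history with constant migration, as they do in any such fit. Annual breeding settles generation time. Years and absolute population sizes will scale with the mutation rate you adopt, whereas that rate cancels out of migrants per generation.

Go ahead, with one filter at locus selection if your pipeline lacks it: replace any locus with mean depth above roughly 1.5 times the autosomal median, or with sites heterozygous in nearly every individual. Then fit, check and report as you proposed.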